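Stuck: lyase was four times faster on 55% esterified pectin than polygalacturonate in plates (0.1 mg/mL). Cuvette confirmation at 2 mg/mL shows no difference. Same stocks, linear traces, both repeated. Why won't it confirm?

Both results are probably right. At 0.1 mg/mL substrate, rates can reflect kcat/Km, whereas 2 mg/mL may saturate the enzyme. Esterification can shift Km much more than kcat, and a lower Km for pectin would give this pattern.

Run both substrates at 0.1 mg/mL in cuvettes. If the gap returns, measure about eight concentrations from 0.01 to 4 mg/mL and report Km, kcat and their ratio, or only the ratio if rates don't approach saturation. If your enzyme needs calcium, check two or three levels too, since polygalacturonate binds it and changes what is free. Before crediting esterification, compare chain lengths by size exclusion, as some lyases are faster on shorter chains.

If the gap stays absent, suspect the format. Match buffer, calcium, temperature and mixing, and look for haze in the polygalacturonate wells. Also check the raw absorbance at 2 mg/mL, and use a shorter path if it exceeds about 2.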